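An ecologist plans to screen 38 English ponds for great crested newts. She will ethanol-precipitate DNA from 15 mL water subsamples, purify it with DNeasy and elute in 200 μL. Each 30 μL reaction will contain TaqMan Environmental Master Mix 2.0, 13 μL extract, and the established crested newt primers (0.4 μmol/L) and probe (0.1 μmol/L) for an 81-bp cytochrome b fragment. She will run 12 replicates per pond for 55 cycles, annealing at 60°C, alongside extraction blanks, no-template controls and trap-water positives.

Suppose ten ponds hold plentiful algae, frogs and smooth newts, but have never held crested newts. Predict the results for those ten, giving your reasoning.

These ten ponds differ from the blanks in containing abundant non-target DNA, so clean blanks alone cannot establish specificity. The closest relative present is the smooth newt, and 55 cycles give weak mispriming time to develop. However, a TaqMan signal requires both primers to extend and the probe to bind and be cleaved between them. The established assay was designed to distinguish crested newts from co-occurring amphibians, and 60°C with these primer and probe concentrations is suitably stringent. Smooth newt DNA is therefore unlikely to give a signal, and frog or algal DNA is less likely still.

The ponds may also differ from the trap-water positives in inhibitor load. The 13 μL of extract makes up 43% of each reaction. It fits alongside 15 μL of double-strength master mix and 2 μL of primers and probe, but could carry appreciable algal polysaccharides and humic material. A strong positive from different water would not control for this. The small water volume, column purification and inhibitor-tolerant mix all reduce the risk, and inhibition would in any case only suppress amplification. It could hide newts elsewhere in the survey, making a spiked internal control useful, but it cannot change the outcome where no target exists.

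Contamination is the remaining route to a positive, particularly from concentrated trap water or earlier PCR products. Widespread laboratory contamination should appear in the blanks, although a sporadic event or transfer in the field might not. Nothing described makes either likely, and an isolated late well would call for retesting.

All ten ponds should therefore test negative, most likely with none of the 12 replicates amplifying in each, while the trap-water positives amplify and the blanks stay flat. Plentiful algae, frogs and smooth newts add DNA, but not the sequence that this assay detects.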